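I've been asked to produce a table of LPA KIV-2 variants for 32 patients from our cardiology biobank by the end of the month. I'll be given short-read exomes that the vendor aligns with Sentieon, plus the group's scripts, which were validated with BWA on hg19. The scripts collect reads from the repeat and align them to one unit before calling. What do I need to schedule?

I need to remap all reads to the whole genome first, using exactly the BWA version, options and reference behind our validation. It's tempting to skip that because the scripts realign anyway. But they realign only what the vendor placed inside the repeat, and starting from these BAMs costs substantial accuracy. Remapping just the extracted portion would leave the same reads missing.

I don't know which pipeline difference is to blame, so I'll match them all. I'm booking 32 full alignments, and the scripts will run on their output.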